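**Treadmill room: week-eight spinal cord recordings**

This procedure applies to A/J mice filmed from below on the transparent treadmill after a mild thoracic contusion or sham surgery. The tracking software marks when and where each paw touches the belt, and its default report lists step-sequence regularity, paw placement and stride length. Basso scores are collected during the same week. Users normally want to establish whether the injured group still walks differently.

Healthy A/J mice already step irregularly and place their paws abnormally, with CatWalk regularity of around 50%. The default coordination measures can therefore hide a mild injury.

1. **Name girdle support as primary and four-paw support as secondary.** In this strain, weight distribution can change while step order stays equally poor. Choose afresh for other strains.
2. **Record at least three uninterrupted bouts of plantar stepping at a common, comfortable belt speed.** Slower walking itself increases multi-paw support.
3. **Calculate 100 × qualifying frames / analyzed frames, and average per mouse.** Girdle frames show only the two forepaws or only the two hindpaws down. Percentages make unequal bouts comparable.
4. **Pilot sham and injured animals on this machine.** The supporting evidence is limited and comes from walkways, and a belt alters gait. Plan about 16 × (SD/difference)² mice per group for 80% power at α = 0.05.
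5. **Run two-sided tests against concurrent A/J shams.** Borrowed norms make healthy A/J mice look injured.
6. **Review the Basso scores.** A lasting deficit there suggests that a null gait result reflects poor sensitivity.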